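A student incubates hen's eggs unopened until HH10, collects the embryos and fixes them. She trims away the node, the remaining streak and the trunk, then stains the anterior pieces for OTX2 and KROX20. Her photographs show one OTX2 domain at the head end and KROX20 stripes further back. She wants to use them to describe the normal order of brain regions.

A stain shows where cells lay at fixation, so its pattern reflects both their identity and any earlier movement.

**1. When can surgery make that pattern misleading?**

It can do so when living anterior tissue is cultured after removal of the node and streak. With an open midline slot and loose confinement, the neural plate halves collide and protrude backwards, often placing OTX2 behind KROX20. Such cultures need their edges pushed together and a close barrier burned into the membrane all around them.

**2. Does this student need those precautions?**

She does not, because she fixed the embryos before trimming them. Their brains formed with the midline intact, and fixed tissue cannot grow into a gap. Closure and confinement would serve no purpose.

**3. How should she analyse the photographs?**

She should orient each piece by its anatomy, locate both signals along the axis and check that the order agrees across embryos. She can then report it directly: OTX2-positive forebrain and midbrain lie anterior to the KROX20-positive segments of the hindbrain.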